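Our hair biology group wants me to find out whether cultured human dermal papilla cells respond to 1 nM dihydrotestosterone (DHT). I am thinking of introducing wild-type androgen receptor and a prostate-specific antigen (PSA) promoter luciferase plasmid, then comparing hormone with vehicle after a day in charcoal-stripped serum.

A blank result could reflect my reporter. In receptor-transfected COS-7 cells, PSA luciferase is strong at 10 nM DHT but nearly silent at 1 nM, where GRE2-TATA-Luc, with two hormone response elements, responds well. If papilla cells share that behaviour, I would wrongly call them unresponsive. Results vary by lab and my cells are different, so I will test both plasmids with vehicle and 0.1, 1 and 10 nM, comparing baselines too. I will keep PSA if it responds well at 1 nM, and switch if only GRE2-TATA-Luc does.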